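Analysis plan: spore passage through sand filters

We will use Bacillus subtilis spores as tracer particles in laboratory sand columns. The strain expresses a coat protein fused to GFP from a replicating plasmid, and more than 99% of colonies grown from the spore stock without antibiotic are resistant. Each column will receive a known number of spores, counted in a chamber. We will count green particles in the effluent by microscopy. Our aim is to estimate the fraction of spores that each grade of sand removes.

The labeled fraction of the stock will be measured before any column is run. Resistance shows that a viable spore carries the marker, but fluorescence also requires the mother cell to make the fusion, and the protein to mature, assemble and stay attached. Plasmid strains can leave many spores dark despite almost complete retention. Here, every dark spore that passed through would be credited to the filter as removed.

1. We will build a tracer strain with one copy of the fusion at the amylase locus, keeping the native promoter and ribosome binding site. Integration generally gives dimmer but more consistent labeling, with roughly nine in ten spores or more fluorescent. That expectation rests on exosporium proteins in one species, so we will check it for our coat protein.

2. We will set the fluorescence threshold with untagged spores and confirm that the dimmer strain is detectable in column effluent.

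3. For each of three independent preparations, we will select 300 spores in brightfield and only then score their fluorescence. We will report p = fluorescent spores / n, where n is the number scored, with standard error sqrt(p(1 − p)/n).

4. We will calculate passage as green spores recovered / (p × total spores applied), using the p of that batch. Removal is one minus passage. This assumes that labeled and dark spores travel alike and that the label survives the column. We will check for a change in p by scoring effluent from a clean column in which spores can be recognized in brightfield.

5. Any pilot run with the plasmid stock will have both p and marker retention measured in the same batch. Dark spores beyond the drug-sensitive fraction will not be attributed to marker loss, and neither retention nor a segregation calculation will be substituted for p.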